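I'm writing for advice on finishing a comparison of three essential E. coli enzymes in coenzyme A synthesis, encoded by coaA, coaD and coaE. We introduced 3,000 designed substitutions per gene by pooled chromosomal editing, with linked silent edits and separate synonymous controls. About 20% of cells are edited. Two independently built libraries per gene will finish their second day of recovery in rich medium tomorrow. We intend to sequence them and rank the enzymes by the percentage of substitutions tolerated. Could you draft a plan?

Keep the cultures going after tomorrow's harvest, and budget for about 15 additional generations. Two days may leave many defective variants detectable, and each gene clears them at its own pace. Tomorrow's percentages could therefore be too high by different amounts, enough to reorder enzymes that are only several points apart.

1. Sequence tomorrow's samples for a provisional estimate. Check coverage using the fraction of synonymous controls detected, which can be well above 90%.
2. Grow each library overnight and save a generation-zero sample.
3. Dilute into three cultures and never let OD600 exceed 0.5. Move about 15 million cells per transfer, which at your editing rate supplies 1,000 edited cells per variant.
4. Keep a running total of log2(final OD/starting OD), and harvest when it reaches 5, 10 and 15.
5. Sequence to comparable depth per variant. Require the linked silent edits in every substitution read so that sequencing errors do not pass as survivors.
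6. Choose the endpoint, which matters most for your ranking. Graph each gene's fraction of edits with fewer than about ten reads over generations, and take a shared time when every curve has largely levelled off. Continue passaging if any is still climbing. Fifteen generations is supported for only a few genes in one strain, so your curves take priority.
7. Divide the substitutions remaining at that time by 3,000. Report the decrease from the provisional estimate too, as no general correction is established.
8. Assess slow growers, which long passaging can also eliminate. For variants with at least five initial reads, regress log frequency on generations using inverse Poisson variance weights, and subtract the modal slope. Mark strongly negative survivors as impaired or still disappearing.
9. Verify that your independent libraries agree and that catalytic substitutions are depleted. A few may persist, so reconstruct those individually before claiming that they work.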